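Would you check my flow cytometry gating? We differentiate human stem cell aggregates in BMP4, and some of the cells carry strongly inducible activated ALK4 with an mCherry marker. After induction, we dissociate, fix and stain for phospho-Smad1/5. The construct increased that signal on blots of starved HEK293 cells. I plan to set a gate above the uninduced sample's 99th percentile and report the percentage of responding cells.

An upper gate counts cells that gain signal, but it labels cells that lose signal as nonresponders. Loss is plausible here. BMP4 already drives phosphorylation, and excess ALK4 may occupy type II receptors needed for that response. Your starved cells had almost no such response to lose.

Treat each cell's fluorescence, after background subtraction, as residual BMP signaling plus ALK4's contribution. Bin cells by mCherry and plot median phospho-Smad1/5, using mCherry-negative cells in the same tube as the reference. Do this with BMP4 present to reveal loss, and after BMP4 withdrawal with Noggin to reveal gain. Include BMPR1A knockdown to locate suppressed cells on the plot.

If the brightest mCherry bins fall below the reference in BMP4, co-express ACVR2B and run an ACVR2B-only sample alongside. Competition for this shared partner predicts that the downward trend will flatten or reverse. That outcome is suggestive rather than conclusive, because more partner may also strengthen ALK4. Check whether it raises the signal just as much in the Noggin condition.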